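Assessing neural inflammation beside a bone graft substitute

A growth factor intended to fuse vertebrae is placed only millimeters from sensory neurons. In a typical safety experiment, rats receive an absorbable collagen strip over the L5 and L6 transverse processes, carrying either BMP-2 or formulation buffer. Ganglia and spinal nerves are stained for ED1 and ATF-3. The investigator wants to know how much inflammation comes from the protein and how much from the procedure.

Include animals that undergo the entire operation and are closed without an implant. The buffer group cannot fill this role, because buffer-soaked collagen can recruit macrophages even to neural tissue that it probably does not touch. Treating that group as a sham charges the implant's effect to the surgeon.

At about one week, measure ED1-positive cell density in both ganglion and nerve. Let N be the mean for naive rats, S for surgery only, V for collagen with buffer and D for collagen with drug. The operation contributes S − N, the implant V − S, and the protein D − V. Repeat these subtractions for ATF-3, including samples from day 1.

Interpret the two markers independently. ATF-3 reports neuronal injury and may be equally high in S and V even when V has clearly more macrophages. Its elevation therefore cannot establish what recruited those cells.

Evidence for this effect is limited to small rat groups and a single collagen product, so use V − S to establish its size for your own material.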